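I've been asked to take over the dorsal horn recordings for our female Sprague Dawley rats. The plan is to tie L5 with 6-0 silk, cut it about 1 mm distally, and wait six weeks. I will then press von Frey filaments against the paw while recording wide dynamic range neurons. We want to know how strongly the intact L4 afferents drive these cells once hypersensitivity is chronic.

Six weeks is my problem. In these rats, cut L5 axons grow around the tie and rejoin the sciatic nerve, conducting by two weeks and reaching the paw by three to four. My filaments could therefore excite both L4 and L5 endings, and staying within L4 territory won't guarantee otherwise.

I need to interrupt that route on recording day. Under the dissecting microscope, I'll look on the ventral side, just proximal to the suture, for a strand running to the sciatic nerve. It starts out translucent, though it may be white by then. I'll free the stump and every bit of regrowth and re-cut them at the original injury site just before recording. That abolishes evoked L5 responses. At the end, I can verify that sciatic stimulation activates the L4 dorsal root but not L5.

Re-cutting also removes nearly all spontaneous L5 firing, which might change how excitable my neurons are. I'll describe the result as spared input measured after acute L5 re-transection, and I'm adding the second cut to the surgery sheet.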